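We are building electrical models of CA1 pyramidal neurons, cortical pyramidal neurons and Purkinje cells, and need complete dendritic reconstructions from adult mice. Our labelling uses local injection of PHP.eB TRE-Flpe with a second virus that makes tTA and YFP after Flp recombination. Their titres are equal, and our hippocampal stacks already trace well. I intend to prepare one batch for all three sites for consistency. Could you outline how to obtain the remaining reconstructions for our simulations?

Prepare three mixtures, because your models need traceable cells from every site and one batch is unlikely to provide them. Fluorescence depends on stray Flpe expression igniting a feedback loop, and cell types differ greatly in how much driver that takes. A hippocampal dose can leave well-infected cerebellum dark.

1. Give every tube 3 µl of the YFP amplifier and 1 µl of a constitutive red marker diluted twofold. Keep these fixed, as weakening the entire mixture suppresses activation nonlinearly.

2. Add 1 µl of driver, diluted 1,000-fold for CA1, 100-fold for cortex and tenfold for Purkinje cells. The resulting driver:amplifier ratios are 1:3,000, 1:300 and 1:30.

3. Pilot about threefold more and less driver at each new site, with replicates. Support for the cerebellar value is limited, so your own stocks must confirm it.

4. Deliver about 250 nl, and after three weeks count YFP cells among red target neurons. Increase the driver wherever red is strong and YFP scarce.

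5. Reconstruct separable arbors a little away from the centre, where labelling is less crowded.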